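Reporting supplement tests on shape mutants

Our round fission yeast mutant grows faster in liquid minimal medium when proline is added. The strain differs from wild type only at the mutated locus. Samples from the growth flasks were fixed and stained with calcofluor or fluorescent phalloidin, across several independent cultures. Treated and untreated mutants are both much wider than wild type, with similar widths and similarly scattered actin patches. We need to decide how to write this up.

These cells carry only the mutation, and their actin was labelled after fixation. A live reporter such as Lifeact-GFP can partly correct shape during growth and so conceal a treatment's effect, but a stain applied to fixed cells cannot have rescued them. No reporter comparison is needed, and the usual analysis applies.

1. Average width at the septum within each culture, because independent cultures are the biological replicates.
2. Subtract treated from untreated width for each replicate, and report the mean with a 95% confidence interval. The interval shows how much improvement could have gone undetected.
3. Give the wild-type width alongside it, to show that there was a clear defect available for correction.
4. Report septum curvature, septum number, staining intensity and patch distribution separately, since these can respond differently from width.
5. Present growth from the same flasks, which establishes that proline was helping the cultures that were imaged.
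6. If the interval excludes a meaningful narrowing, conclude that proline improves growth without measurably correcting width under these conditions. Accept that negative result and write it up.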